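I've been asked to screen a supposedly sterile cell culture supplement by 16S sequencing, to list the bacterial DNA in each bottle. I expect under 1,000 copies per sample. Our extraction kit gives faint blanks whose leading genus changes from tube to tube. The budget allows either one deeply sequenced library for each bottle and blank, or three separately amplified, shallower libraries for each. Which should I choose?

Either way, I'll be comparing tubes that each hold very few molecules. At that scale, identical pipetting doesn't produce identical contents. A template averaging less than one copy per reaction will be in this tube and out of that one, and amplification turns the accident into a convincing signal.

So a reagent organism could enter a bottle's PCR, miss the blank's, and have me blaming the supplier for our own background. More reads won't help, because sequencing the blank harder can't find a molecule that never went in. I can't accept a taxon just because the blank lacks it.

Could I get by with one library and an internal benchmark? With a dependable dominant contaminant, I would accept taxa exceeding it in the same sample, drop those under about 20% of it, and call the ones between likely if no blank had them. But our blanks have no steady leader, and these loads are in the range where irreproducible taxa can dominate.

I'll take the three libraries. I'll divide every extract, blanks included, before PCR, since dividing finished product would only copy the same accident three times. For each bottle, I'll list only taxa that reproduce across its reactions and that the controls don't explain.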